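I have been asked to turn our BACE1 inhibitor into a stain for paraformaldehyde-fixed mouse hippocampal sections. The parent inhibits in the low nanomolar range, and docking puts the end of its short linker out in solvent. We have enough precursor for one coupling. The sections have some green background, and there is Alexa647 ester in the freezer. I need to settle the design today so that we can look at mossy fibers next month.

Grabbing the Alexa647 could give me clean, dark sections that I would misread as having little enzyme. The dye is about as big as my inhibitor and becomes part of the ligand, even on an exposed linker. Changing it can shift potency a hundredfold, so binding comes before background.

My one coupling goes to Alexa488, a sulfonated rhodamine. That preference rests on narrow evidence, so I will assay the conjugate beside the parent, with probe-only wells to catch dye fluorescence in the readout. I will also look for slower probe diffusion on adding BACE1, using fluorescence correlation spectroscopy.

How much affinity do I need? Occupancy is c/(c + Kd), with c the free probe concentration. At 100 nM, a Kd of 5 nM would fill 95% of sites, while 500 nM would fill 17% before I even wash.

Live cells could flatter a weak probe, so I will titrate on our actual fixed sections. I will believe the pattern if it disappears in knockout tissue and after preincubation with about 2 µM unlabeled inhibitor.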